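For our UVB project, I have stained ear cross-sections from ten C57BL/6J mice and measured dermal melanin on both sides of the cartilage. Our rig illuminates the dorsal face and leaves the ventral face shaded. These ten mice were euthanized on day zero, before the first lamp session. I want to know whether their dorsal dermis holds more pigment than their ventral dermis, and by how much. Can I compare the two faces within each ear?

Measurements like these come in natural pairs, because a single section carries both faces of one ear through the same staining and imaging. Comparing within the pair removes much of the variation between animals and slides.

That comparison becomes misleading when one face has been repeatedly irradiated and the other is taken as its untreated baseline, since shaded dermal melanin can then fall below normal. Your ears were collected before any exposure, so neither face has been altered by UVB. You are also asking about the anatomical difference itself. Go ahead with the paired analysis.

1. Apply one threshold and consistent dermal boundaries to all sections.
2. Calculate melanin-positive area per millimeter of ear length for each face, and average the sections from each mouse.
3. Subtract ventral from dorsal to get ten differences, and plot them.
4. Report their mean and 95% confidence interval, with a paired t-test if they look roughly normal.

You need no additional animals for this question. The result describes the normal difference between the faces in these mice.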